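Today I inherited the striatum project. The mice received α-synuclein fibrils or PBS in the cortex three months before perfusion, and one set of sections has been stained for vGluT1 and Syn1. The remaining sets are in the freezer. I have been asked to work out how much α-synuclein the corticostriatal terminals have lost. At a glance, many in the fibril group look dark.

What does dark tell me? Only that little Syn1 bound. Its target, residues 91–99, sits against the fibril core, so aggregated protein might be present and invisible. If I just count, I could call most terminals vacant when most still hold protein.

Above all, I need a view from another part of the molecule. I'll pull neighboring sections for every mouse and run vGluT1 with Syn9027, which recognizes 130–140. I'll put pSer129 on its own set so that it cannot compete for the tail.

I'll draw outlines from vGluT1 only and check their density, in case the terminals themselves are disappearing. Then I'll subtract background, get one mean per mouse, and take 100 × (1 − fibril / PBS) for each stain. Those two numbers go first, followed by positive fractions, using a fixed cutoff from each antibody's negative control.

If both stains fade, I'll believe there is depletion. If Syn1 loses extra terminals, I can only say "possibly masked," since affinity or thresholds might do that too. I'll compare the stains in PBS mice and shift the cutoffs to check.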